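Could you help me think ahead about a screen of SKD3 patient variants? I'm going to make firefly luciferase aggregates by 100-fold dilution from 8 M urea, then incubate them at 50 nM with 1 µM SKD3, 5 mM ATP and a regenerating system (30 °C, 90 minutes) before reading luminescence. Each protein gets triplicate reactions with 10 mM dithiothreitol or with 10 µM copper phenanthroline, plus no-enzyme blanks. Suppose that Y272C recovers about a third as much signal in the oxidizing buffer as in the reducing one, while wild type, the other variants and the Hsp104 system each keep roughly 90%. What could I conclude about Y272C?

Let's start with what this assay was built around. Luciferase reactivation is normally run with chaperones in reducing buffer, and it relies on both the chaperone and the released luciferase staying functional. SKD3 works in the mitochondrial intermembrane space, where disulfides can form, so an oxidizing arm makes sense, but we need to check that the assay survives it.

Luciferase has free cysteines, so copper phenanthroline could crosslink the aggregates or damage the refolded enzyme, and it might also harm the regenerating system. To explain our result, that damage would have to remove two thirds of the signal. Yet wild type, the other variants and Hsp104 share those components and lose only about 10%. Shared damage is therefore far too small.

Could Y272C simply be a weak enzyme whose ratio is distorted by background? We are comparing it with itself, so low activity alone would not give this pattern. Provided its reducing signal is well above background and we subtract each buffer's own blank, a threefold drop is real.

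Then we have the chemistry. The new cysteine could form a disulfide within a subunit, link two subunits, or undergo another copper-dependent modification. A disulfide is the likeliest explanation with this reagent, but luminescence cannot distinguish them. That limits the mechanism we can claim while leaving the sensitivity itself intact.

We can conclude that Y272C makes SKD3's luciferase-reactivating activity selectively sensitive to oxidizing conditions, retaining about 33% against 90% for wild type, probably through an aberrant disulfide involving Cys272. To establish that mechanism, we would test whether dithiothreitol restores activity after copper removal, check that Y272S resists oxidation, and map the bond by nonreducing gels and mass spectrometry. Whether this happens in patient mitochondria needs a cellular test.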